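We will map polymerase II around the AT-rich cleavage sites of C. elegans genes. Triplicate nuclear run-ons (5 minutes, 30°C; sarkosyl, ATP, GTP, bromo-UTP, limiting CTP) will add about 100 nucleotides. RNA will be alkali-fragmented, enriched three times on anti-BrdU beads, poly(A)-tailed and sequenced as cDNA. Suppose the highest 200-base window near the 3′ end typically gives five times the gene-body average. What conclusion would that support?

I am comparing two parts of the same gene, so expression level cancels, but base composition does not. U-rich RNA near the cleavage site carries more bromouridine and might be captured better. Roughly, though, a 100-base extension contains 40 labels there against 30 in the gene body, which includes AT-rich introns. Even after fragmentation, both offer many antibody sites, so capture should be near saturation, leaving little bias for three rounds to compound.

Limiting CTP lets polymerase travel farther through C-poor sequence. A drop from roughly 19% to 14% C would lengthen extensions by about a third. That could inflate the peak but falls far short of fivefold.

Choosing the highest window also guarantees a ratio above one, and could select spikes from oligo-dT priming at internal A runs. In well-covered genes, sampling noise will not approach fivefold, and mispriming would give narrow stacks beside genomic A tracts, readily distinguished from a broad peak when genes are aligned at their cleavage sites.

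I would conclude that transcriptionally engaged polymerase II really accumulates near these 3′ ends, consistent with slowing or pausing during cleavage and termination. Fivefold is an approximate enrichment, probably somewhat inflated, and the run-on length limits its position to about 100 bases. It does not directly measure pause duration or show that cleavage causes the slowing.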